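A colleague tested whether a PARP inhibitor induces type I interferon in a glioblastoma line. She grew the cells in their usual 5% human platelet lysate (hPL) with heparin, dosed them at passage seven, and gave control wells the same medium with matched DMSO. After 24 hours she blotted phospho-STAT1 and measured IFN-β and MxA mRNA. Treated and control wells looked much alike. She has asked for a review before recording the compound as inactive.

Flat results can arise when controls are already stimulated. In glioblastoma cells, hPL can itself activate IRF3 and STAT1 and raise IFN-β and MxA, and signalling persists at 2.5%. Matching DMSO cannot reveal this. The evidence covers only one line, so she should check hers. She should move early stock into 10% fetal bovine serum (FBS) for two or three passages, then compare unstimulated FBS, FBS plus heparin, and hPL cultures, normalising all to FBS. Once the FBS baseline is low and stable and the cells respond to interferon and transfected poly(I:C), she should retest there.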